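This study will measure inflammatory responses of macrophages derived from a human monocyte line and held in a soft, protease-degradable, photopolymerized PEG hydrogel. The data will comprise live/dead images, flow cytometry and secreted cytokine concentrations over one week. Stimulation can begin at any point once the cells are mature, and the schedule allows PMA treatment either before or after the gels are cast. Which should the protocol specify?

Encapsulation conditions that suit monocytes do not necessarily suit macrophages of the same line. In one gel of this class, THP-1 cells differentiated on plastic can survive poorly, whereas those differentiated after encapsulation remain highly viable for a week and acquire macrophage markers. The cause has not been determined. A similar loss here could be mistaken for a weak cytokine response, so PMA treatment after casting will be the default.

Monocytes will be suspended at 5 million/mL in precursor comprising 7 mM norbornene groups on eight-arm PEG, 5 mM degradable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP. After curing (365 nm, 10 mW/cm², 2 minutes), each gel will receive 500 µL of RPMI culture medium with 200 nM PMA for 72 hours, followed by two washes before stimulation. Control gels will receive no PMA.

Viability will be reported for each gel as live cells divided by all cells counted on days 1, 3 and 7. For marker analysis, four additional gels will be digested in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, and the cells pelleted at 150 × g for 5 minutes. CD11b and CD68 will be compared by flow cytometry with untreated controls and plastic-differentiated macrophages.

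Since results are mixed across laboratories, a pilot will check both orders in our system, using about three gels each and measuring viability before casting and on days 1 and 3. Some harvested macrophages will also be replated. If these die, we will revise the harvest or PMA treatment. If both orders fail, we will troubleshoot the gel and cure before collecting cytokine data. A difference between orders will not be taken as evidence of any particular mechanism.

Provided that the pilot confirms survival and differentiation in place, the main study will encapsulate monocytes and treat them with PMA in the gel.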